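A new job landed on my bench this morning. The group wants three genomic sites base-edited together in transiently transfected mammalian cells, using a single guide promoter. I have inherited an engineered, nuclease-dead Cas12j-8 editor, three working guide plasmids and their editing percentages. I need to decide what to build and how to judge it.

Those percentages arise when a cell transcribes a guide, the editor binds its target with it, and the deaminase changes a base. They report functional guides, regardless of how the RNA became usable.

That matters because I would otherwise reason from the biochemistry: Cas12j needs RuvC to process arrays, ours is dead, so I must supply tRNAs or ribozymes. In HEK293T cells, though, plain arrays can roughly equal single guides. The mechanism is unknown, and the evidence is too slim to guarantee other cell types.

I'll confirm that we have the activity-enhanced protein, since wild-type editors are weak. Then I'll clone three repeat-spacer pairs directly between U6 and the terminator, with nothing else added.

My controls will be the individual plasmids and their mixture, all at the same editor and total guide DNA. For each target base, I'll divide array editing by control editing. Ratios near one against the mixture mean I keep it. If array and mixture both trail the singles, I'll suspect dose or competition. Only an array-specific deficit justifies redesign.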